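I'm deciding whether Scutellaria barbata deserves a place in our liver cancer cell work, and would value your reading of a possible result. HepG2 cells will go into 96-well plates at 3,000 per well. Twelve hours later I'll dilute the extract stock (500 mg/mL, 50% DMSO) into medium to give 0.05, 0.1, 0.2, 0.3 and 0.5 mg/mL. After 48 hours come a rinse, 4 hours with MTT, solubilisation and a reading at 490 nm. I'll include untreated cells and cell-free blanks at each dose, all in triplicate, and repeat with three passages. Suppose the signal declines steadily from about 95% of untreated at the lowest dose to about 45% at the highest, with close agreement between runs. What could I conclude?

The first thing to settle is whether the solvent could produce this curve, since DMSO rises with dose and the untreated cells receive none. Reaching 0.5 mg/mL from 500 mg/mL is a 1,000-fold dilution, so the top dose contains only 0.05% DMSO and the lowest 0.005%. Halving the HepG2 signal over 48 hours would take, roughly, a few percent. A matched vehicle well would be tidy, but solvent is not a credible explanation for a 55% fall.

The extract could also interfere with the readout, because it is coloured and its flavonoids can reduce MTT directly. However, the rinse removes most of it before MTT is added, and the cell-free blanks at each dose account for residue on the plastic. Any extract retained by the cells would tend to add signal, slightly understating inhibition. Reading at 490 nm is off the formazan peak, but this costs sensitivity without creating a dose response.

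The remaining issue is what a lower signal represents. MTT reflects both the number of attached cells and their reducing activity. Untreated HepG2 cells should double roughly once or twice in 48 hours, so strong growth arrest alone could give about 45% of control. This leaves the inhibition intact, but means it cannot be read as 55% of cells killed.

The result would support a reproducible, dose-dependent reduction in viable HepG2 signal caused by the extract, most likely through slower growth, cell death or both. The 48-hour IC50 would lie near the top of the range, roughly 0.4 to 0.5 mg/mL. That is modest potency for a crude extract, but enough to justify follow-up. Extending the doses to about 1 mg/mL would define the curve better, cell counts with a death marker would separate arrest from killing, and non-malignant hepatocytes would show whether the effect is selective for cancer cells.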